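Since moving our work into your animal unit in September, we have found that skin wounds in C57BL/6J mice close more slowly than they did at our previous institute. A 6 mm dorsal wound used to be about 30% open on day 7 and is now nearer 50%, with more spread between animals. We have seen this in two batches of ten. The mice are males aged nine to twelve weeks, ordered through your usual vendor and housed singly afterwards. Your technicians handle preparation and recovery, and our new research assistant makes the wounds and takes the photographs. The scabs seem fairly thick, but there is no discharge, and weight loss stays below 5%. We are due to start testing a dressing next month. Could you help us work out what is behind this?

The likeliest cause is a change in wounding or measurement with your new assistant. I would check in this order:

1. Have an experienced colleague retrace old and new photographs blind. Larger day 0 wounds indicate technique, while disagreement on day 7 suggests scab is being traced. Normalise to day 0.
2. Compare our preparation and drug records with your old protocol. Prolonged depilation or residual scrub can thicken scabs, so we can clip only, rinse with saline and check warming. Bupivacaine injected at the site can slow closure for days, though not in every setting. If we have added it, test it against saline, with vet-agreed pain relief in both groups.
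3. Compare housing, since single caging, cooler rooms and dry air can slow closure. We can supply room records and extra nesting.

Before the dressing study, have both operators wound five mice each using your old preparation. If both groups remain slow, suspect housing or vendor, and size the study around the new baseline.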